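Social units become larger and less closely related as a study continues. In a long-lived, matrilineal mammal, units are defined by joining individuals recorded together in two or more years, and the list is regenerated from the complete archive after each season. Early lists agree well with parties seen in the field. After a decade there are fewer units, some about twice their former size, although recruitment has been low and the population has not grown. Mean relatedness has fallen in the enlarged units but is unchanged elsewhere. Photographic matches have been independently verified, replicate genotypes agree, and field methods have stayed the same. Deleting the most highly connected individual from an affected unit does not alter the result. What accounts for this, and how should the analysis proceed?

The likeliest cause is the unit definition. In a cumulative archive, links are added but never expire, so occasional encounters eventually satisfy the two-year rule and chain separate matrilines together. Units can merge but never split, and the added unrelated pairs roughly halve mean relatedness when two similar families combine. Several bridging links would explain why deleting one animal changes nothing.

The alternative is real fusion, which can satisfy the rule years before it is complete, and which the pooled list cannot distinguish from occasional contact. To separate them, plot annual association within and between the original units, and check recent party sizes. Calculate each enlarged unit's modularity by year too, with values above roughly 0.3 suggesting subdivision. Weak, sporadic association with parties of the original size indicates an artefact. A sustained rise to within-unit levels, with larger parties, indicates fusion. As a further check, rebuild the units from only the last three years, matching the early sampling effort. Artificial mergers should mostly dissolve.

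The analysis should then use fixed windows of about three years, simple ratio association indices and weighted community detection, with bootstrapping by day to assess stability. Restrict each pair to periods when both were alive, and try other window lengths. If sightings are sparse, compare early and late halves, since thin data can hide subdivision.

Recalculate relatedness using one set of allele frequencies, keeping genotypes out of the unit definition. For any real fusion, retain the original units, record the date and analyse association before and after. Matrilines with frequent but fluctuating association can remain one unit with labelled subgroups. No firm cutoff separates these cases, so run the kinship tests both pooled and split.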